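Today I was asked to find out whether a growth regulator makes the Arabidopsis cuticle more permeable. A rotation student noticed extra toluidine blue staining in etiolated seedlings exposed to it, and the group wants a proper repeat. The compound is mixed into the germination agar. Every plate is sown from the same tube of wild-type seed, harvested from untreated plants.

The standard test is to stain dark-grown seedlings, and its weakness is that it can't show whether a leak dates from seed development. That matters when someone wants to blame a mutation for a faulty embryonic cuticle, since embryos can exclude dye and still become leaky seedlings. In that case I would dissect and stain fully expanded, immature embryos.

Here, though, all the seed comes from one untreated wild-type batch and first meets the compound on the plate. Embryogenesis was over before the groups differed in any way. Any treatment effect must arise after sowing, so seedlings are the right material and I'll use the ordinary assay.

1. I'll pour replicate plates with the regulator and control plates with the same amount of its solvent, then sow them all in one session.
2. After stratification, I'll give the seeds six hours of light followed by four days of darkness, keeping the plates together.
3. Before staining, I'll look at germination and seedling size. If the regulator changes growth markedly, that belongs in the report beside the staining.
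4. I'll flood the plates for one minute with 0.05% (w/v) toluidine blue and 0.4% (v/v) Tween 20, leaving some from each group undyed for reference.
5. I'll rinse gently with water, taking care not to crush or scrape the seedlings, because injured tissue takes up dye.
6. I'll photograph everything under the same lighting and record, plate by plate, how many seedlings are blue and how far the color extends.

The solvent controls should remain mostly pale. If they don't, I'll sort out the handling or solvent dose before reading the treated plates. If treated seedlings consistently stain more, I'll report that growth on the regulator increases seedling permeability to this hydrophilic dye. That won't identify the mechanism, but it answers the group's question. I can pour the plates this afternoon.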